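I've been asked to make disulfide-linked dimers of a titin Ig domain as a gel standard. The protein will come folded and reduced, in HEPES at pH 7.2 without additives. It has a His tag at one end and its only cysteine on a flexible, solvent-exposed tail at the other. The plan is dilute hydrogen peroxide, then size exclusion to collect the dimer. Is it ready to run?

I'm counting on a dissolved reagent to find its target on a compact particle. If something covers the target, even a good reagent does little, as when antibodies miss the hepatitis E capsid because membrane is wrapped around it. Titin domains have a version of this problem. Cysteine pairs in their cores stay mostly reduced through days of peroxide, probably because the fold excludes it, and call for 1 mM CuCl₂ as a catalyst.

But that requires protein packed between the sulfur and the solution. My only cysteine is out on a tail, and peroxide alone oxidizes exposed cysteines well. The folded domain next to it encloses nothing that I need to react. I'll run the plan as written, with plain peroxide, and collect the dimer peak.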